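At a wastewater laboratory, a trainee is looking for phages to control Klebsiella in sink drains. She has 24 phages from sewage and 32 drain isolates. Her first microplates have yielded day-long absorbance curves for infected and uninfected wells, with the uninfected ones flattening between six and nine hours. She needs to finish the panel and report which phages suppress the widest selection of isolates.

**Question 1. Over what period should she compare the curves, and why?**

She should use infection to 24 hours throughout. It is customary to stop when the control becomes stationary, but some phages produce their entire visible effect after that, and their host range would be undercounted.

Imagine a control that rises linearly from almost zero to OD 1 at eight hours and stays there. An infected well follows it, then drops steadily to 0.1 between hours eight and twelve and remains low. At eight hours the areas are equal. By 24 hours they are 20 and 7.4 OD-hours, so an apparently inert phage has removed nearly two-thirds of the area.

**Question 2. What steps take her from cultures to a ranking?**

She infects 200 µL of log-phase cells at OD600 0.1 with around 0.1 phage per bacterium and collects readings every 15 minutes. For each pair she computes R = infected area/uninfected area, using the same isolate and the full 24 hours. Having confirmed that variation between controls cannot explain a value below 0.8, she ranks phages by how many isolates fall below it.

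She reports speed on its own, as the moment the ratio of areas accumulated so far first slips beneath 0.8. Her final selection should cover complementary isolates, retain late lysers and be sequenced promptly to rule out temperate phages.

**Question 3. How can she tell whether to trust that ranking?**

Late lysis is not well established beyond certain Pseudomonas jumbo phages, so she should also apply the customary endpoint and examine conflicting calls for either a delayed drop or an early drop with rebound. A gap still widening at 24 hours calls for an extended pilot.

She should also plate dilutions of her hits, using purified phage where possible to exclude other antibacterial agents. Softening the top agar from 0.5% to 0.3% can expose jumbo plaques. Some disagreement is normal, and liquid tests may miss siphoviruses or phages whose plaques are cloudy. Performance in real drains needs its own test.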